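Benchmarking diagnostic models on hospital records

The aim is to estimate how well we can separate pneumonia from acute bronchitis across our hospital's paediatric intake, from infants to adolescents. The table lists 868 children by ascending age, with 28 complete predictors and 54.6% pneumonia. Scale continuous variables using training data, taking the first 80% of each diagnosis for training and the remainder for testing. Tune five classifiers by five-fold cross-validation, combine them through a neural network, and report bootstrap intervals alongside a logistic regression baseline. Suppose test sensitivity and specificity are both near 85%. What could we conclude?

A holdout estimates performance in a population only if its patients represent that population. Splitting within each diagnosis preserves the class balance, but taking rows in order also preserves the table's sorting. Because this table runs by ascending age, the models will train on the younger 80% of each diagnosis and be tested on the oldest 20%, about 95 children with pneumonia and 79 with bronchitis.

That is a systematic difference, and it matters clinically. Normal respiratory rate, heart rate and blood counts change with age, as do the likely pathogens and presenting symptoms. Performance could be lower because the models must extrapolate, or higher because older children present more clearly. Cross-validation within the training set cannot repair this, and bootstrapping only resamples the same older children. The logistic baseline shares the split, but may extrapolate differently, so even the model ranking could change.

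We could conclude only that models trained on younger children reached about 85% sensitivity and specificity in the oldest, with 95% intervals of roughly seven or eight points either way. We could not claim that performance across the intake, least of all for infants, who are effectively absent from the test set.

To meet the aim, split at random within diagnosis and age band, or preferably use repeated nested cross-validation stratified that way. Refit the scaling, tuning and stacking within each training portion, and report results overall and by age band.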